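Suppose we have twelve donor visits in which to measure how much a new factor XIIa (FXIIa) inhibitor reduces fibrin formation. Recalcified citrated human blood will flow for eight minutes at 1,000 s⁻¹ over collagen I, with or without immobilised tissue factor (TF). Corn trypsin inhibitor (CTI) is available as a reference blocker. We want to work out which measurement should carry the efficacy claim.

Measure the absolute loss of fibrin on collagen/TF as a primary outcome. The reason follows from what a spot's signal contains.

Write the untreated signal as U = B + F, where B is background and F is the fibrin signal. If blocking FXIIa removes a fraction p of that fibrin, the treated signal is T = B + (1 − p)F. Subtraction gives the observable effect, D = U − T = pF.

On collagen alone, F is tiny because the surface barely clots. Even if p approaches one, D cannot exceed F. The percentage reduction, 100D/F, then divides by a number near zero and becomes unreliable.

On collagen/TF, F is large. Using this surface as an FXIIa-independent control assumes that p is zero, but FXIIa supplies part of the drive there. With CTI in this system, D is substantially larger on collagen/TF than on collagen. The algebra does not tell us how TF and FXIIa interact, and that mechanism is still open. Nor does it guarantee the result, which differs between labs.

The procedure is therefore as follows.

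1. Coat paired 2 µL spots with 50 µg/mL collagen I, and add 500 pM TF to the downstream one.
2. Use three visits to collect citrated blood with and without 40 µg/mL CTI, and perfuse each sample in duplicate.
3. Calculate D(collagen/TF) − D(collagen) for each donor. Check that it is positive beyond the variation between duplicates.
4. At the remaining nine visits, run untreated blood, the candidate, CTI, 1 µM inactivated factor VIIa, and CTI plus inactivated factor VIIa. Add the candidate and CTI at collection, so their D values are comparable.
5. Report the baseline beside every D.

Unless step 3 contradicts the expected ordering, base the efficacy claim on D for collagen/TF.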